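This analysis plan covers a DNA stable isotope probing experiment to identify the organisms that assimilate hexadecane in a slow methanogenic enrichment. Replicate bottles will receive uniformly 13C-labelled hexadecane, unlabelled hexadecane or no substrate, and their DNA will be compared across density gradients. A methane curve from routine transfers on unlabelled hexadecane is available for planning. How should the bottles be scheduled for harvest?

Harvest dates will be set separately for each treatment. A methanogenic enrichment can degrade labelled hexadecane many weeks later than unlabelled hexadecane, even though ordinary carbon isotope effects are small. One date read from the routine curve could therefore compare different growth stages and recover too little labelled DNA. The cause is unknown, and we will assume neither a delay nor its size for our culture and lot.

All treatments will be inoculated from one culture, with at least three bottles each. We will add spare labelled bottles and reserve extra months of incubation.

Headspace methane will be measured in every bottle every one to two weeks. For each date, net methane will be the bottle's methane minus the mean of the substrate-free controls. Labelled and unlabelled net curves will be plotted together.

Only active bottles will be harvested, and only gradients from corresponding phases will be compared. Inactive bottles will stay in the incubator, because late starters can still yield usable labelled DNA.

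If the curves coincide, we will harvest together. If they separate, we will harvest each treatment during its own exponential phase.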